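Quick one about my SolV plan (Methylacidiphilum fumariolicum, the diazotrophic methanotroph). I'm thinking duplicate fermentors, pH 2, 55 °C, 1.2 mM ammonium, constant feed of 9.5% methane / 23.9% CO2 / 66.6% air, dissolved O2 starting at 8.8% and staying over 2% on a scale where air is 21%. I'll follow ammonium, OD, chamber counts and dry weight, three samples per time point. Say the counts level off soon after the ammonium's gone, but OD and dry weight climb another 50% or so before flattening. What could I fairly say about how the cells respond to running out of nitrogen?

Let's check what an ammonium run-out experiment assumes: that the cells have no other nitrogen source. SolV can fix N2, and we are supplying plenty. However, its fixation is oxygen-sensitive and needs very low oxygen, below roughly 2% on your scale. We stay above that. To explain the extra mass as ordinary growth, fixation would have to supply about half as much nitrogen again as the ammonium did, and we would expect counts to keep rising. Substantial fixation is therefore unlikely.

We also normally treat OD as a measure of cell number, which relies on constant cell size and composition. Could the rise be merely optical? Dry weight rises with it, so we have real extra material, roughly 50% more per cell.

We can fairly say that, under these oxygen conditions, nitrogen exhaustion stops division while the cells continue assimilating carbon for a time, becoming heavier until that also levels off. The likeliest explanation is a nitrogen-free reserve, probably glycogen. These measurements don't identify the material, so naming it would take a glycogen assay, ideally alongside total biomass nitrogen, which should stay about flat per litre.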